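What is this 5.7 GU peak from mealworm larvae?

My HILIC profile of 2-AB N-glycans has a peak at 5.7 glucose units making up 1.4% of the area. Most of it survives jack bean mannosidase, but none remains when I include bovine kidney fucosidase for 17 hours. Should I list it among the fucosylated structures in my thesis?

Listing it now could inflate your fucosylation figure and hide a GlcNAc-terminated glycan. Bovine fucosidase preparations contain up to roughly 0.2% β-N-acetylglucosaminidase, which in 17 hours may remove the GlcNAc that was blocking mannosidase.

Treat a fresh aliquot with glucosaminidase alone. A move to about 5.2 GU would fit Man4GlcNAc2 carrying one extra GlcNAc. Then check the original peak by mass spectrometry, where that residue adds 203.08 Da and fucose would add 146.06 Da. Keep it off your fucosylated list unless the mass shows fucose.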